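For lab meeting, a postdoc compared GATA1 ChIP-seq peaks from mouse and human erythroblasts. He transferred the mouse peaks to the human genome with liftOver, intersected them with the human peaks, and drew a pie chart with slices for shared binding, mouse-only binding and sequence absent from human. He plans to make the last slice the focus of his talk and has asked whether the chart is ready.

The last slice is the least secure. It shows what one set of chains failed to place, and a pipeline with different anchoring and filtering will recover many such peaks. Loosening liftOver cannot restore regions its chains omit.

He should run liftOver at minMatch 0.1 and, on matching assemblies, query every peak in an independently constructed multispecies alignment such as Ensembl EPO. There, one base aligned to a human base is enough. A peak belongs in the last slice only if both searches fail, and the slice should be renamed "not alignable by either method". Rescued peaks move to one of the other slices according to whether they overlap human GATA1 binding.

The slice could lose something like half its peaks, but support for that figure is limited, so he must measure it by cross-tabulating the two sources. Comparing their totals will not reveal it. To guard against false rescues, he should check agreement between shared placements, inspect neighboring genes for some rescued peaks, and redraw the chart with a higher aligned-base minimum.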